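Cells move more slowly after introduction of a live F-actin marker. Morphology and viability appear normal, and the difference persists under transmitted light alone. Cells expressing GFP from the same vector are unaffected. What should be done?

The marker is most likely altering actin dynamics, so lower its expression or change probes. Lifeact, utrophin and F-tractin can all compete with endogenous actin-binding proteins, even in cells that look normal. Your controls argue against phototoxicity, the vector or GFP itself.

1. Plot speed against marker brightness in individual cells, tracking by transmitted light and taking one fluorescence image at the end. Slower movement in brighter cells supports a dose effect.
2. Reduce expression with a weaker promoter (such as PGK instead of CMV), an inducible construct or low-multiplicity transduction, then sort for the dimmest usable cells. Use a pool, since clones vary in speed anyway.
3. If dim cells are still slow, compare a different probe, such as F-tractin in place of Lifeact. A bright, monomeric tag such as mNeonGreen lets you express less. SiR-actin is a poor fallback because it can stabilise filaments.
4. Validate against parental and GFP-only cells in three independent experiments, comparing speed, persistence and phalloidin staining.

If no probe is harmless at a usable level, measure migration in unlabelled cells or with a nuclear or membrane marker, and examine actin separately. Treat speeds already collected with this marker as perturbed.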